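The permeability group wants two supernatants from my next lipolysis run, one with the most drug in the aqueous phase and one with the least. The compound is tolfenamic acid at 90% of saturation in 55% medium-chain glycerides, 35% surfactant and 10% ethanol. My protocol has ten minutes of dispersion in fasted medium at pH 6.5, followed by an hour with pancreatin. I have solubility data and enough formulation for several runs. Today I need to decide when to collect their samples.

My first thought was that digestion frees the drug from the oil, making the undigested sample the low one. But our centrifuge leaves fine droplets in the supernatant, so their drug is counted as aqueous. The end of dispersion is probably my high point.

Could the final sample be the low one, then? I cannot rely on that either. A heavily loaded medium-chain mixture can lose most of its aqueous drug to dense oil and precipitate soon after enzyme addition, then regain much of it within the hour.

I will plan on collecting just before pancreatin and 5 minutes into digestion. Since that timing rests on limited evidence, I will spend one run sampling dispersion and 5, 10, 15, 30 and 60 minutes, and adjust to the lowest point.

Lipase inhibitor must be waiting in the tubes. Both samples get 15 minutes at 9,800 g and 37 °C, and I must avoid the oil lying on the pellet. Before handing anything over, I will assay both against uncentrifuged portions to confirm that one is near the total and the other far below.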